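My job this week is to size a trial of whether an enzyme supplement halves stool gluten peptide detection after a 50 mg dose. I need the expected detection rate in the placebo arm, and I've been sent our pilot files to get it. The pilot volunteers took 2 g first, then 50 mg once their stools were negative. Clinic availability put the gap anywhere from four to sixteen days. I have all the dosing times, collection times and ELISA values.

The sample size hangs on which dose produced those positives. A 2 g dose can go quiet for days and turn up again a week or more after swallowing, at levels I couldn't distinguish from 50 mg. The negative entry stools therefore don't protect me, and an inflated placebo rate would leave the trial underpowered.

I'll date each positive from both doses, allowing 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Anyone positive only in the overlap is indeterminate. I'll calculate the rate with those people as detected, then as undetected, and run the power calculation on both. If the bounds were, say, 60% and 30%, the lower would need nearly three times as many participants. I'll budget for the lower bound.

Eight days is a weakly supported minimum, so I'll also look separately at people who waited a fortnight. If too few did, I'll request another pilot with 50 mg first. The trial itself gets a two-week gluten-free run-in plus negative stools, with some undosed participants to check that untested interval.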